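How much has really gone when a probe stops binding? I've been reading about heparan sulfate, a cell-surface sugar. Deleting one enzyme can abolish binding of the protein antithrombin, used to detect a particular sulfate modification, while most of that modification remains. Antithrombin sees only some arrangements of it, so one form gets mistaken for the total.

Now for my own job.

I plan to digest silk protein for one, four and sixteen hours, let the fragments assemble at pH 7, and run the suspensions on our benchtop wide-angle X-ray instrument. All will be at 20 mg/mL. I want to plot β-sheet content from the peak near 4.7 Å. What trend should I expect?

I too would be reading a total through one feature while changing the material, and forms without that feature would drop out. The strand peak is my antithrombin, and repacked fragments would be the unrecognised arrangements. I can't predict the trend, but a decline could exaggerate the loss of sheets.

Some short peptides make β-sheet fibrils with no 4.7–4.8 Å reflection, perhaps through oblique packing. A peak near 6 Å may then reflect sheet stacking, even below the customary 8–12 Å. For silk digests this is only my suspicion. I'll check each by infrared in D₂O, at matching concentration, acidity, counterion and age, and look for fibrils by cryo-electron microscopy. If fibrils and a narrow band near 1620 cm⁻¹ outlast the peak, I'll report altered packing.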